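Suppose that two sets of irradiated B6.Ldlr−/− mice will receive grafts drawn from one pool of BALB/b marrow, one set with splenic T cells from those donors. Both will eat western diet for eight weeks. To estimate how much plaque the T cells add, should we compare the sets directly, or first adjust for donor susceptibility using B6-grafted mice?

Foreign cells will be building the lesions, and such cells bring their own predisposition to disease. This can distort comparisons between sources: BALB/b grafts can yield less plaque than B6 grafts despite damaging T cells, probably owing to strain background.

Here, however, a single pool supplies both sets. Whatever resistance it confers is already in the baseline, leaving no donor difference to correct.

Compare the sets directly. Subtract mean plaque area with marrow alone from mean area with T cells. An increase is expected, but laboratories' results are mixed, so check the sign and confidence interval of your own estimate, and report it unadjusted.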